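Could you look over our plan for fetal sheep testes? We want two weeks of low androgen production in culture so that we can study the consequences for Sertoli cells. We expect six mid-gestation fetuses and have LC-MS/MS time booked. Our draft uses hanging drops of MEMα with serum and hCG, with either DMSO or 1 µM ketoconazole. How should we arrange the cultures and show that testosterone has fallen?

The most important change is to move hCG out of the shared medium and into its own arm. Ketoconazole at this dose only partly blocks steroid synthesis, and stimulated Leydig cells may make up the shortfall. You could end up studying tissue that never became deficient. Human fetal explants secrete enough testosterone unaided to reveal inhibition. However, evidence for masking is thin and laboratories differ, so test both points in sheep.

1. Make MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Leave out hCG and LH.
2. Split every fetus's tissue among vehicle, 1 µM ketoconazole and a responsiveness control given 1 IU/mL hCG, all in 0.1% DMSO. In your first run, also include ketoconazole plus hCG to check for masking.
3. Grow 1 mm³ pieces in 40 µL drops for 14 days. Collect and replace all medium every 48 hours, keeping one pool per piece. Pooling provides assay volume but conceals brief changes.
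4. Measure testosterone and androstenedione. Percentage suppression is 100 × (1 − treated/mean vehicle value for that fetus). Use paired tests within age groups.
5. Establish suppression before interpreting Sertoli cell outcomes. If it is weak, try a dose series while monitoring cord structure, cleaved PARP and BrdU. Human cords can be disrupted at 10 µM.
6. Measure secreted AMH, inhibin B and INSL3 with assays validated for sheep, since normal staining can conceal altered function.
7. Run 1 µM flutamide in parallel to see whether blocking the androgen receptor reproduces those changes.

If sheep tissue turns out to need hCG, keep it only if ketoconazole still lowers testosterone in its presence.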